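A scrap of adapter, the artificial DNA added for sequencing, can stay on a read after light trimming. Some programs that assemble reads into transcripts cope well. SOAPdenovo-Trans can recover far fewer genes, probably because such scraps and other errors disrupt it more. It needs stricter cleaning than its rivals.

Now picture leaves injected with enzymes that dissolve plant cell walls. An acid-loving enzyme can soften tissue within hours in its preferred buffer, yet do almost nothing at neutral pH. In both comparisons, giving everyone the same conditions mixes up ability with how well those conditions fit.

Let's use that to make a prediction.

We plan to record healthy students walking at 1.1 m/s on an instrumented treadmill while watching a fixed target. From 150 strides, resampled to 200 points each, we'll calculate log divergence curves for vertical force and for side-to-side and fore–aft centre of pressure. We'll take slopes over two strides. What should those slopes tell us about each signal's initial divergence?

Again, several candidates get one allowance, and it will serve best the one whose needs lie nearest. Read signals for enzymes, and fitting time for pH. Two strides roughly suits the side-to-side curve. The vertical fit will be mostly plateau, making its divergence look much too slow, while the fore–aft fit will end before the rise does. The analogy cannot give us those timings. They come from looking at curves.

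Expect the rapid rise to last 0.5–0.75 stride for vertical force, 1.5–2 for side-to-side centre of pressure, and longer still for fore–aft. That last signal repeats every step, so period would mislead you. Slow drift along the belt might explain it, but that is untested. Follow each curve until it flattens, measure its climb from start to maximum, and fit between 10% and 90% of that climb. Then draw the lines over the curves to confirm that they cover the rapid rise, and check that modest threshold changes leave your conclusions standing.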